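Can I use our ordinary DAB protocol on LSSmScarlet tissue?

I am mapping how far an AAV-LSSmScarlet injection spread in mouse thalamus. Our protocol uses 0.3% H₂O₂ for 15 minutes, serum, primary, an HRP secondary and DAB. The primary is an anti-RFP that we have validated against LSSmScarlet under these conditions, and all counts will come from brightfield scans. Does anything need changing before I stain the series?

A count based on native fluorescence requires the protein to keep glowing throughout staining, and LSSmScarlet can go entirely dark after 15 minutes in 0.3% peroxide. People who need that glow have to plan their staining without the block.

Your counts, however, come from DAB in brightfield. The antibody needs only its epitope, whether or not the protein still fluoresces, and your validation under these conditions shows that the epitope survives. Go ahead with the protocol as written.

Keep the peroxide step, since endogenous activity, especially in leftover red blood cells, can deposit brown product and confuse the map. Rinse afterwards, block with serum, and apply the anti-RFP and HRP secondary with your normal washes. Develop every section in DAB for the same time, then scan and count using consistent settings.

Include your customary controls, namely a section without primary to show detection background and uninjected tissue to show nonspecific binding. There is no reason to switch detection methods or measure fluorescence retention for this experiment.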